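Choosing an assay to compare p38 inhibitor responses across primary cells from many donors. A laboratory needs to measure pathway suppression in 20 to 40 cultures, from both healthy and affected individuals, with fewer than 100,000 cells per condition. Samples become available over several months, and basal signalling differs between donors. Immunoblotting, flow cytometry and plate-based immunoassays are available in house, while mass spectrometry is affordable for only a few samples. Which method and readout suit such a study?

I would use a plate-based sandwich immunoassay for phospho-HSP27 Ser82, normalised to total HSP27. It reports p38 activity through MK2, typically needs only 5,000 to 20,000 cells per well, and lets you bank lysates at −80 °C. Phospho-p38 is unsuitable because it can persist or rise during inhibition.

Pilot two or three donors from each group to establish the linear range and stimulation time. Then pretreat each culture for an hour with vehicle or six to eight inhibitor concentrations, and stimulate for 15 to 30 minutes, for example with 1 to 10 ng/mL IL-1β. Include unstimulated wells and a saturating reference inhibitor to define the floor.

Compare IC50 and maximal suppression relative to each donor's stimulated vehicle control, treating the donor as the replicate. Report basal signal separately, since fold changes mislead when baselines differ. Keep passage, density and serum lot consistent, and put both donor groups and an aliquot of pooled reference lysate on every plate.

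Other kinases can phosphorylate Ser82, and their contribution may differ between donors. During the pilot, and for any donor with a high floor, check specificity by immunoblotting total MK2. If the drug removes the upper, activated band while phospho-HSP27 persists, p38 is probably blocked, so compare donors using phospho-MK2 Thr334 instead. Do the same if HSP27 is scarce.

Phospho-flow is better for blood cells or mixed cultures, where cell composition could masquerade as a donor difference. Save mass spectrometry for a few unusual responders.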